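Factorizing single-cell expression data is meant to reveal how cells differ. Keeping only factors enriched for known pathways can discard real variability after a chromatin regulator is perturbed, possibly because each cell switches on different genes.

In computational drug screening, receptor models are often kept only if a bound molecule sits as it does in the crystal. Yet a pocket shaped around an odd pose can screen best, possibly by suiting other compounds. Both filters demand a familiar appearance that some real cases lack.

**Exercise**

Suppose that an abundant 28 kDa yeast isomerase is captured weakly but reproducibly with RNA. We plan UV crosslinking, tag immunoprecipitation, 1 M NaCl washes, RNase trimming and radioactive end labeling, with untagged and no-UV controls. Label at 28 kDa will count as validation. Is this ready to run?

Here too, one expected property decides acceptance, so exceptions go uncounted.

| Case | Requirement | Possible loss |
|---|---|---|
| Cells | Known pathway | Real variability |
| Receptors | Crystal pose | Best model |
| Isomerase | Expected mass | Minor RNA-binding form |

Such forms are sparsely documented, but missing one would mean rejecting a true hit.

Revise the scoring first. Probe the same membrane for the tag, and match off-size label to tag-reactive species before blaming contaminants. Divide each species' radioactivity by its own tag signal. Even a band present without UV may arise after lysis, so exclude cleavage before claiming a subpopulation: test whether it grows in incubated lysate or weakens with protease inhibitors, especially if it runs fast. A blank main band may still hold poorly labeled RNA.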